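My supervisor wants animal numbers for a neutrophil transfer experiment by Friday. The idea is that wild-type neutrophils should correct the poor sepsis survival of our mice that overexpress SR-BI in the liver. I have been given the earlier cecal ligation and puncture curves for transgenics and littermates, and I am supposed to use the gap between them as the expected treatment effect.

That calculation assumes neutrophils explain the whole gap. Yet excess hepatic SR-BI can strip adrenal cholesterol reserves from a distance and weaken the corticosterone response, which donor cells would not fix.

I will first budget for baseline adrenal lipid staining, corticosterone during sepsis, and steroid versus vehicle survival arms in both genotypes, because our line may differ from others. Each genotype's vehicle arm is its reference, as steroid harm to littermates could masquerade as rescue. If transgenics truly benefit and their adrenal measurements agree, I will plan the transfer on top of replacement, expecting a smaller effect.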